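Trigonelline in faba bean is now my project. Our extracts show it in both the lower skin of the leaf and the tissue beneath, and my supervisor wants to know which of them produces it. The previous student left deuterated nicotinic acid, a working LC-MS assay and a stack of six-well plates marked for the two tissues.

I should feed the nicotinic acid through the petioles of whole leaves and remove the skin only at harvest, freezing both fractions immediately. Isolated lupin epidermis loses its alkaloids within hours and can seem inactive. Faba bean may differ, which I can check by measuring unlabeled trigonelline before and after floating some peels.

Across early and late harvests, I will see which fraction leads in both the amount and the percentage of labeled trigonelline, and whether it merely received more precursor. Early mass spectrometry imaging will provide a separate check, since quick import can resemble production.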